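A rat that presses a nicotine lever no more than a dummy lever seems not to have learned. Yet some such rats discriminate later, when each dose takes more work, possibly because random pressing previously earned enough. Early scoring writes them off.

An empty-looking well can mislead too. Toxoplasma parasites with defective mitochondrial DNA repair can survive atovaquone while growing too slowly to clear visible patches in host cells by the standard day. The mechanisms differ, but both assays close before slower subjects show what they can do.

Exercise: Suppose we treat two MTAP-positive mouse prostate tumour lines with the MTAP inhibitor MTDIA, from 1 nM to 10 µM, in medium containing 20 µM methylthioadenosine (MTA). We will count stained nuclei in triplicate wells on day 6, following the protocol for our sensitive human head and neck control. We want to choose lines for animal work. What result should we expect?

Solution: The scoring day was chosen for a different, prompt responder. The human control matches the early-learning rats and the normally growing parasites. A flat mouse curve would match the indiscriminate pressing or the empty well, either of which can hide a late positive. Expect the control to respond, while the mouse lines may look less sensitive than they are. A good model could be rejected.

Human prostate lines can be unresponsive at six days yet have nanomolar IC50s at twelve, possibly because they temporarily raise MTAP. Whether mouse lines do likewise must be measured. Unlike spotting live parasites under a microscope, an early MTAP blot gives only a hint, so retain every line. Treat for at least twelve days, renewing inhibitor and MTA every 48 hours. Count against MTA-only controls on days 4, 8 and 12, replating to prevent crowding. A slow responder's IC50 should fall, in which case continue until it stabilises. Reject only lines that stay flat.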